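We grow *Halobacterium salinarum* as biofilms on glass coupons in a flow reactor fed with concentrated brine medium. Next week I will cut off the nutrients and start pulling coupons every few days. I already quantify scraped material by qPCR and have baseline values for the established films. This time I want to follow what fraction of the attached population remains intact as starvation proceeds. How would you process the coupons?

Ordinary qPCR counts dead cells too. Propidium monoazide (PMA) can block their DNA, but it works poorly in brine, and the S-layer probably restricts its entry. Your essential changes are to make spheroplasts and to amplify roughly 580 bp.

Gently disperse each pelleted scraping in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar supports living cells at this salinity. Biofilms require 20 mM EDTA. Allow 10 minutes, and look for rounding in a live sample.

Divide the suspension and give one half 100 µM PMA. Keep both halves dark for 10 minutes, then shake them gently on ice under 470 nm LEDs for 40 minutes. Lyse by diluting tenfold in water and run qPCR.

Take ΔCt as the dyed Ct minus the undyed Ct. The intact fraction is approximately 2^−(sample ΔCt − live ΔCt). Heat-killed film should reach at least 10 cycles, while live controls should stay near zero. Starved survivors might be fragile, so compare with live/dead microscopy of material set aside before spheroplasting.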